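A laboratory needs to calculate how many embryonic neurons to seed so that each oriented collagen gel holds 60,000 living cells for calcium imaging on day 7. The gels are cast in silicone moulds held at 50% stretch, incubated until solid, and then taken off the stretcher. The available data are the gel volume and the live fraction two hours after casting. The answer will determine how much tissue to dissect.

Dividing 60,000 by the two-hour live fraction could leave these gels badly short of neurons. Ignoring division, living cells equal seeded cells times early viability f times subsequent survival s, so seed 60,000/(f × s). Releasing solid collagen can collapse s within three days while f stays high, even for rounded neurons. Fix that first: release the same stretch as fibrils emerge, about five minutes after loading at room temperature, then incubate. This preserves survival and aligns the gel. The late-release loss is known only qualitatively, so measure s on day 7 in recast gels alongside unstretched controls.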